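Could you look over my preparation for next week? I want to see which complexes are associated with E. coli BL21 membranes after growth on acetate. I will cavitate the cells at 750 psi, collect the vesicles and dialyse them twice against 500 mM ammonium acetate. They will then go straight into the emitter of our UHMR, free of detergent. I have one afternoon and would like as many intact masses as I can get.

Your dialysis will leave the vesicles in ammonium acetate alone, and that will cost you species. E. coli vesicles show markedly more proteins when the spray contains some glycerol, even though native MS users habitually remove it. After dialysis, adjust the protein to 600 μg/mL. Combine 20 μL of this with 20 μL of 10% (v/v) glycerol in 500 mM ammonium acetate, giving 5% glycerol and 300 μg/mL protein. Source activation is enough to release the complexes, so hold the collision cell at 5 V and spend your afternoon on that mixture.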